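Tests that recognise one version of something can be silent about its relatives.

In a cattle mycoplasma, primers designed from the reference strain miss a second version of an antibiotic's target gene. Mutations linked to poor drug response often lie only there, so the bacterium looks susceptible.

In deep-rock DNA surveys, contaminant lists drawn from bacterial work overlook stray methane-producing archaea, which then look native. Both methods return tidy results with no hint of an omission.

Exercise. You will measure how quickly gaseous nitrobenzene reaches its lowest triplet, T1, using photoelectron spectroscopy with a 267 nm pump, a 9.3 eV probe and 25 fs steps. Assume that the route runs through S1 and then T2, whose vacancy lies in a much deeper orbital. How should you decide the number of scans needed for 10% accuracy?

Solution. Averaging helps only with forms that the detector registers. S1 resembles the familiar gene, giving a reassuring signal, while T2 may escape like the second version or the unlisted archaea. Because ionization tends to preserve a vacancy, T2 leads to a high cation state. Failure to reach such a state probably explains why this kind of measurement can omit picoseconds and put T1's arrival too early.

First establish whether a long-lived intermediate could be invisible. For each state, calculate the gap to the cation with the same vacancy, at the excited state's geometry. If it approaches or exceeds 9.3 eV, plan extreme-ultraviolet probing. Cross-check by transient absorption in an alkane at the same pump wavelength, remembering that solvent shifts lifetimes. Only once every step is detectable should you set the scan count from the scatter in a pilot run.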